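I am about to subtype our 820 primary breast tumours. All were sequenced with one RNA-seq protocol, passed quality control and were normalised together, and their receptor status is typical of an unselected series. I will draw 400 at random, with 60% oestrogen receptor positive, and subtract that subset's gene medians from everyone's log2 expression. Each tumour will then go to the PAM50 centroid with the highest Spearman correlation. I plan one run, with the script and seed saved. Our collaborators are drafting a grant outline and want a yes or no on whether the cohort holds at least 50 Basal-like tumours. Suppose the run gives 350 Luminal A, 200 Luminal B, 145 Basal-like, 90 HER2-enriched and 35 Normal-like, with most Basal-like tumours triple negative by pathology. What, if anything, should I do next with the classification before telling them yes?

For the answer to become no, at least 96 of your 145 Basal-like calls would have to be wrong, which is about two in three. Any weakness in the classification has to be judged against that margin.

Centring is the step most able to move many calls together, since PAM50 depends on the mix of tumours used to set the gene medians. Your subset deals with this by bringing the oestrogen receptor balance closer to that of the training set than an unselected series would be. It takes 240 receptor-positive and 160 receptor-negative tumours, which a typical series of 820 should be able to supply. Could a different draw change enough labels to matter? Medians based on 400 tumours will shift only slightly between seeds, so the calls that flip will be those nearly tied between two centroids. Basal-like is the most distinct subtype, and it is implausible that two thirds of its members sit on such a boundary.

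A technical fault could move more calls, but one protocol, passed quality control and joint normalisation make that unlikely. Pathology also gives you evidence that owes nothing to the centring. If most of the 145 are triple negative, then at least 73 have independent support, which already exceeds 50. Your Basal-like share of about 18% is ordinary for unselected breast cancer, whereas falling below the threshold would mean about 6% or less.

You need do nothing more with the classification for this question. The exact count could vary a little with the reference, but you can tell your collaborators yes.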